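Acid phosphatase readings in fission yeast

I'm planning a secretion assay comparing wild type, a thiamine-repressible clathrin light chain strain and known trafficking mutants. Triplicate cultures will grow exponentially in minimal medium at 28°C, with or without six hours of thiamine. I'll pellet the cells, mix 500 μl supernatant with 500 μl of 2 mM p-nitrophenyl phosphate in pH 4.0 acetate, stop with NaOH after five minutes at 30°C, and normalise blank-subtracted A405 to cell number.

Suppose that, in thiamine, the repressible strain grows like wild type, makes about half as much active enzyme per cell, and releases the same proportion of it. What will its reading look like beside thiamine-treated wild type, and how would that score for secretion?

Your A405 reports how much active enzyme is in the medium, which depends on both how much the cells make and what proportion they release. Dividing by cell number corrects for culture density, but not for production per cell. With equal growth, half the production and the same released fraction, you get half the signal. That is big enough to resemble a real trafficking mutant, and your mutant controls won't distinguish the two causes.

Enzyme released before repression could soften the difference. If you add thiamine without changing the medium, that enzyme stays in the supernatant. Six hours is roughly one and a half to two doublings, so it might contribute a quarter to a third of the wild-type signal, or more if output falls in thiamine. Together with the lag in depleting light chain, this could lift the ratio to roughly 0.6 to 0.7 or somewhat higher, but it should still be low.

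Thiamine also represses the Pho4 acid phosphatase in fission yeast, so wild type itself may read lower after treatment. Your comparison with thiamine-treated wild type already accounts for that.

I'd expect the repressible strain to read about half of wild type, somewhat more with carryover, and to be scored as secretion-defective even though its secretion efficiency is normal. To avoid that, wash the cells into fresh medium at the start of a defined collection period, then measure both the supernatant and a whole-cell lysate from the same culture, within the linear range. Keep the wall material in the lysate, because much of the exported enzyme remains there, and assay washed intact cells if you want to separate surface from internal activity. Report released activity as a fraction of the total. Under your assumptions, the total will be about halved and the released fraction will match wild type.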